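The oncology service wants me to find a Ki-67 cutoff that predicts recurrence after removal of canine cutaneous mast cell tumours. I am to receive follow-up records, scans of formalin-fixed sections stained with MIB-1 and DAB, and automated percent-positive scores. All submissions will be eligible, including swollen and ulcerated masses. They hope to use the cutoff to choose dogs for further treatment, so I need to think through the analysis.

My cutoff could end up partly measuring inflammation. Some leukocytes and reactive stromal cells stain in these tumours, and the software counts them, so a dog could cross the treatment line on non-tumour nuclei. Switching to density would not remove them.

Before modelling, I will identify about 100 software positives by morphology on a few inflamed scans and record their intensity. If nearly all are mast cells, I will retain the full count. If many are other cells but few strong nuclei are, I will try strong nuclei per mm² as an additional predictor, without assuming it cures the bias. I will start with strong meaning central DAB below 70, where 0 is darkest and 255 lightest. If other cells are often strong or unidentifiable, I will request KIT and Ki-67 double labelling.

I will fit the cutoff with and without tumours whose inflammatory cells exceed 10% of tumour cells, keeping both fits because these tumours may truly proliferate faster. Without a mast-cell-restricted count, I will flag their scores, and those from tumours with abundant reactive stroma, as unreliable for choosing treatment.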